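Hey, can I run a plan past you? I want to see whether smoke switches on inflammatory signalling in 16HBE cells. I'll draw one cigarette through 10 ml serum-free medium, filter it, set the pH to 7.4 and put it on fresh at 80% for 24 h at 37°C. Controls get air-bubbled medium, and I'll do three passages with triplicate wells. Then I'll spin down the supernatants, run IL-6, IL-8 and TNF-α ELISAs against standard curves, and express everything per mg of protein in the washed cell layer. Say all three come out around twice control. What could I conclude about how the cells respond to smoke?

The dose is what I'd think about first. One cigarette in 10 ml is commonly diluted to roughly 5 to 20% for a day's exposure. Fresh extract at 80%, without serum to mop up acrolein and other reactive compounds, is likely to kill or detach many 16HBE cells, and adjusting the pH won't prevent that.

That matters for the normalisation. The supernatant retains cytokines released before cells died, while the washed layer contains only what stayed attached. Losing half the protein would double every value with no rise in cytokine concentration, and a loss that large is quite plausible here. Three differently regulated cytokines rising equally makes me suspect their shared denominator.

I also wonder about leakage, but these cells store little of these cytokines, so it probably matters less, although dying cells can stimulate their neighbours.

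I couldn't conclude that smoke switched on inflammatory signalling, because the likeliest reading is toxicity inflating the per-mg figures. I'd compare raw pg/ml and protein per well first, then run roughly 2.5 to 20% extract with live and dead cell counts. Higher raw cytokine concentrations at around 90% viability with the layer intact, ideally with increased mRNA within a few hours, would support real activation.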